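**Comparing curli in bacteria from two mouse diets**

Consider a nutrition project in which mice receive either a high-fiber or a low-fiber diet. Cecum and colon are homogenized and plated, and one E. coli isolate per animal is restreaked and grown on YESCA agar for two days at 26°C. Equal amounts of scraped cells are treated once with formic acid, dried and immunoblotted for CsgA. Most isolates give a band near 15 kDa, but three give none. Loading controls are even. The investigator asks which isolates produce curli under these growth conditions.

The preparation a curli blot needs depends on what is in the tube. When intestinal tissue itself is extracted, fibers can survive one formic acid treatment and stay in the well, so the monomer position is misleadingly empty. Such material calls for three rounds of 90% formic acid, freezing and lyophilization, with the wells included in the transfer.

Here the intestine supplied only the strains. Restreaking and growth on agar left the tissue behind, and the samples are ordinary cultured bacteria, for which one treatment usually suffices. The clear bands from isolates processed alongside agree with this. There is no reason to spend three days on additional processing.

Read the blot in the normal way. Confirm antibody specificity with a known producer and a csgA deletion strain, then score isolates with the band as positive. Record the remaining three as having no detectable CsgA after two days on YESCA at 26°C. This conclusion applies to growth on plates and does not establish what any isolate made inside the mouse.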